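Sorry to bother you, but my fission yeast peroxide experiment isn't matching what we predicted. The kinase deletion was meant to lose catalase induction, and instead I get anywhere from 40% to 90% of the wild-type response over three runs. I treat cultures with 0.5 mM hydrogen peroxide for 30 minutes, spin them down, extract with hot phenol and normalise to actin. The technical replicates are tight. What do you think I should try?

My best bet is that a second pathway is inducing catalase. Assuming your kinase is Sty1 or acts upstream of it, 0.5 mM peroxide is in the range where both Sty1/Atf1 and Pap1 can drive ctt1. Pap1 matters most at low doses and Sty1 at high ones. Cells also consume peroxide quickly, so modest differences in culture density change the effective dose, which could explain your spread.

Before growing anything, replot your data as ctt1 relative to actin, with everything scaled to untreated wild type. Loss of Sty1 lowers basal ctt1, so a small, noisy baseline can give a respectable fold induction from very little transcript. If the treated mutant is consistently low on that scale, your prediction may be largely right. Check that the actin Cq holds steady too.

Harvesting is the other likely source of variation. Centrifugation itself activates Sty1, and the cells keep responding while you handle them. Collect by rapid filtration and freeze immediately in liquid nitrogen, treating the untreated controls identically.

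For the next run, grow both strains in the same batch of medium, keep them in log phase overnight and treat at an OD600 of about 0.5 with freshly diluted peroxide. Compare 0.2 and 1 mM, sampling at 0, 15, 30 and 60 minutes, since one time point can't separate a weaker response from a slower one. Measure gpx1 as a Sty1/Atf1 target and trr1 as a Pap1 target. If the mutant loses gpx1 induction but keeps trr1 and ctt1 at the low dose, Pap1 is the likely explanation, and a double mutant with the pap1 deletion would test it directly.

If gpx1 still responds, restreak from the freezer and confirm the deletion by PCR. Should the strain check out, blot for phosphorylated Sty1, because deleting a single upstream kinase can leave the pathway partly active. A reproducible partial dependence would be a perfectly good result.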